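Dear student,

Anyone testing a sanitizer would suppose that fewer plaques, the holes that viruses make in a bacterial lawn, mean fewer surviving viruses. Yet polymeric biguanide can simply bundle them, and a whole bundle makes one hole.

Biofilm researchers meet the reverse. An enzyme that loosens staphylococcal clusters probably yields more colonies from the same survivors, hiding any help it gives an antibiotic. Both tallies depend on how the individuals are grouped. Now to your project.

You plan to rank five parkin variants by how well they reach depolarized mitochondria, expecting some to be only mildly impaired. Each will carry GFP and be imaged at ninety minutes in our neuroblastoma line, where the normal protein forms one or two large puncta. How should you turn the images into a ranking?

Your signal, too, ends up bundled, and a bundle can lose much of its content while remaining one object. Read punctum for plaque, and parkin-coated mitochondria for viruses. A weak variant may build a smaller, fainter punctum, and counting would rank it as normal, even with stimulated and unstimulated controls well apart.

Please don't borrow a count from another cell line. Rank the variants by total punctum area per cell and by punctum-to-cytoplasm intensity, which also helps correct for unequal expression. Cells without puncta have zero area and no ratio, so report their frequency. Before ranking, check that normal parkin under a weaker stimulus gives intermediate values on both measures.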